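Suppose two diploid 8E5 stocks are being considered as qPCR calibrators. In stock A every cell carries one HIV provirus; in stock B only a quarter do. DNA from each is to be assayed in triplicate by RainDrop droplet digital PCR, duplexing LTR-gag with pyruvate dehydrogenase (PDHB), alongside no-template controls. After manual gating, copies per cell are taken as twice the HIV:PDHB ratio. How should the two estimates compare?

The expected values follow from counting targets. A diploid cell contributes two PDHB copies, and an intact provirus contributes one LTR-gag target, because only the 5′ LTR adjoins gag. One hundred cells of stock A therefore supply 100 HIV targets and 200 PDHB targets, while one hundred cells of stock B supply 25 and 200. Doubling the ratios gives 1 and 0.25.

One possible concern is that a cultured line could gain PDHB copies, inflating the apparent cell count. Three copies per cell would lower the estimates to about 0.67 and 0.17, but a gain shared by both stocks would leave their fourfold difference intact. Erasing that difference would require stock A to carry four times as much PDHB per cell as stock B, and making a fully positive stock read 0.25 would require eight copies per cell. These stocks are specified as diploid, and nothing suggests a local amplification, so there is no reason to adjust the calculation.

Manual gating could also matter if stray droplets were scored as HIV positive. That is important near the detection limit, but even stock B has one HIV target for every eight reference targets. At ordinary DNA inputs, true positives should vastly outnumber the background seen in the no-template controls. RainDrop's millions of droplets also keep occupancy low, and duplexing makes differences in DNA input cancel. Ambiguous droplets might shift the estimates slightly, but nowhere near fourfold.

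Stock A should read about 1.0 HIV copy per cell and stock B about 0.25, so A should be about four times B. The lower value is a correct population average. If stock B were used as a qPCR calibrator on the assumption of one copy per cell, it would overestimate HIV DNA in unknown samples about fourfold, so each stock should be assigned its measured value.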